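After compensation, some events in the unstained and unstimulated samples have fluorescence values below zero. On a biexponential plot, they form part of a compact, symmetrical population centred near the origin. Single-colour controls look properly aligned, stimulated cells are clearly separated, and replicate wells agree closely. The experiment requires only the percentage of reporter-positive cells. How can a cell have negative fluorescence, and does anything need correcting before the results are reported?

Nothing needs correcting. A compact, symmetrical population around zero is what properly compensated negative cells should look like.

The cells aren't emitting negative light. Each plotted value is an estimate left after the instrument subtracts its electronic baseline and compensation subtracts the expected spillover from other fluorophores. Photon counting and electronics both add random noise, so when the true signal is close to zero, some events land slightly above it and others slightly below. For example, if a cell reads 40 units in the reporter channel and its estimated spillover is 55, its compensated value is minus 15. The biexponential plot displays these values properly, whereas a log plot would pile them against the axis.

Overcompensation would show up as a population drifting further below zero as it gets brighter in another channel. Your aligned single-colour controls argue against that.

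For reporting:

- Keep the negative events in the analysis. They belong in the denominator, and excluding them would inflate the percentage positive. Make sure any parent gates drawn on fluorescence, such as the live-cell gate, extend far enough below zero to include them.

- Set the positive gate using unstimulated reporter cells, which account for both autofluorescence and basal expression. With clear separation, place it in the gap between the populations and apply it to all comparable samples in that run.

- Report the percentage of live single cells that are positive, with the unstimulated value alongside.

- Leave the compensation matrix as it is, and use the same biexponential scaling for plots you compare. The scaling changes only how the data are displayed.

A suitable methods sentence would be: "Data were compensated using single-colour controls and displayed on biexponential axes, with reporter-positive gates set using unstimulated cells."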